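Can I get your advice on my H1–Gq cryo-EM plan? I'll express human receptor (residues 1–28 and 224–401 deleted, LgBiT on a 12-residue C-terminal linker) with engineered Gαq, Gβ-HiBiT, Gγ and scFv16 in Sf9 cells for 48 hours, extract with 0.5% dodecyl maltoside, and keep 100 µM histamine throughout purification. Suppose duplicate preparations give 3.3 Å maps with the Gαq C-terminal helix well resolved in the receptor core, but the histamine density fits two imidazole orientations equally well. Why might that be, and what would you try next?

My first reading is that this is the ordinary limit of a 3.3 Å map. Histamine has only eight non-hydrogen atoms, and flipping its imidazole mostly exchanges carbon and nitrogen positions, which look almost identical in the density. The pocket may also be less well resolved than the overall figure suggests, because the G protein tends to dominate alignment.

What would undo that? The NanoBiT tether helps hold the complex together, so a well-resolved Gαq helix doesn't by itself prove the pocket is full. But 100 µM histamine is well above its roughly micromolar affinity, G protein coupling should tighten binding, and you have ligand density in both preparations. Poor occupancy is unlikely. Two real binding poses are possible, but a single pose would give you the same ambiguity, so equal fits are no evidence for a mixture.

I'd try local refinement with a receptor mask, then compare the hydrogen bonding of the two poses. With the amine anchored at Asp107, which orientation places the ring nitrogens sensibly against Asn198, Thr112 and Tyr431? Simulations of both poses and tautomers could help rank them, and pocket mutants tested for histamine potency, with surface expression controlled, could support the contacts. More particles alone probably won't distinguish carbon from nitrogen.

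So the resolution explanation holds. Keep the preparation, model the chemically better pose, and state that its orientation was assigned from its interactions because the density permits both.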